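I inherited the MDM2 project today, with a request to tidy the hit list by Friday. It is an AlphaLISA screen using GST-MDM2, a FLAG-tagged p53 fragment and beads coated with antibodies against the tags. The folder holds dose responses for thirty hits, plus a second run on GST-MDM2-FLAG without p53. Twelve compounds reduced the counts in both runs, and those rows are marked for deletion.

Before deleting anything, I should ask what a compound could act on in that second run. The wells held beads, antibodies, tags and MDM2 itself. A singlet oxygen quencher would lower the counts, but so might the very MDM2 ligand we want. Perhaps binding alters how the GST fusions associate and bridge the beads. I cannot prove that, but neither can I exclude it by thinking about tag spacing in one molecule.

So the twelve stay, marked as pending. What I lack is the same experiment without MDM2. I will set GST-MDM2-FLAG to match the primary counts, use GST-FLAG at that concentration, and repeat all three titrations with identical beads and buffer.

If GST-FLAG counts fall at about the doses that worked in the screen, I can delete that row. If they hold steady, the compound goes to SPR against GST-free MDM2, alongside some hits that spared both controls. On Friday I will call these candidates only, since the pattern has little evidence behind it and unfolding MDM2 might produce it too.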